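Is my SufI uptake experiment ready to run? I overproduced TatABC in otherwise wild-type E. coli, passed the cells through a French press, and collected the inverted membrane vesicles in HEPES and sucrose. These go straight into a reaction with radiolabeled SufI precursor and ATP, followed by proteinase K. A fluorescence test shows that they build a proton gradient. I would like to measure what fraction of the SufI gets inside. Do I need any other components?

Your vesicles are ready to use. An extra component, the glycolipid MPIase, is needed when Tat is rebuilt from detergent extracts or purified subunits, because too little ends up in the proteoliposomes. Your membranes were never dissolved, so they retain their own supply.

Incubate for 45 minutes at 37°C with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system, then digest as planned. Divide protected SufI, both precursor and mature, by input, allowing for the amounts loaded. Confirm that a protonophore abolishes protection, as should detergent added during digestion.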